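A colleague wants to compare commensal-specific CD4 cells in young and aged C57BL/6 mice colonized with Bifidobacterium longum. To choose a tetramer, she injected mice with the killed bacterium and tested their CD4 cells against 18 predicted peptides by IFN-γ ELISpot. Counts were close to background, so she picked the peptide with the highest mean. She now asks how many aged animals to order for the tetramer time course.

The animal order should wait, because the time course depends on an epitope that may have been picked from noise. Whole bacteria probably spread the response over so many epitopes that even a useful one gives only a few spots. The other 17 remain candidates.

She should immunize with the peptides to expand their T cells, then put the bacteria in the wells to test natural processing. Inject two pools of nine subcutaneously, using 100 µg per peptide and 25 µg LPS in incomplete Freund's adjuvant, and include adjuvant-only mice. On day 12, recall CD4 cells on irradiated naive splenocytes with subpools of three, killed B. longum or no antigen. Retest promising subpools, then single peptides, in fresh mice. Keep peptides whose background-subtracted peptide and bacterial responses both exceed those of the controls.

Support for this design comes from one bacterial species, and a passing peptide can still fail as a tetramer. She should make two, confirm staining in colonized versus sham-treated mice, and use that pilot's variability to plan group sizes.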